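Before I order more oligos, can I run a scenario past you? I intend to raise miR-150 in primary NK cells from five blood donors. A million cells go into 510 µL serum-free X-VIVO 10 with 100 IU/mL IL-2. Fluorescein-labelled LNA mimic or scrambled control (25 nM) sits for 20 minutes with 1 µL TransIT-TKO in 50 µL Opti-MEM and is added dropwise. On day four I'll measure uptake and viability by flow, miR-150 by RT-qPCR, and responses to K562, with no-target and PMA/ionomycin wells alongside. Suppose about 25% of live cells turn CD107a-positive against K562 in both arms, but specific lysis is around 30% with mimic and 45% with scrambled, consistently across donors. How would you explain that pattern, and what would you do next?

CD107a reports that granules have fused with the cell surface, whereas lysis also depends on what those granules contain. Equal degranulation with a one-third fall in killing suggests that recognition and release are intact but each release is less effective. That fits miR-150, which is known to repress perforin, and four days allows time for existing stores to turn over.

The transfection reagent or a foreign oligonucleotide could itself activate or impair NK cells. However, both arms receive the same reagent, dose and label, so a shared effect could shift the baseline without readily creating a 15-point gap. General toxicity would have to be selective for the mimic. To explain the result through cell loss, it would need to remove roughly a third or more of the effectors, which the viability measurement would reveal. Matching viability and plating equal live-cell numbers makes this unlikely, particularly with degranulation preserved.

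A second limit is that fluorescein and RT-qPCR also detect oligonucleotide held in endosomes, so neither proves activity on the intended target. A consistent difference from scrambled argues that some is active, although a sequence-specific off-target effect remains possible until the mechanism is checked.

The likeliest explanation is that miR-150 lowers perforin, so a normal proportion of cells degranulate but deliver less lytic material. The next step is to measure perforin protein on day four in the no-target cells, by intracellular flow and ideally western blot, alongside granzyme B and PRF1 mRNA. Perforin should fall, while the mRNA may change less. CD107a intensity should also be compared, since equal percentages can hide less release per cell. Further oligos are justified, with a seed-mutant mimic and a miR-150 inhibitor being the most useful. The mutant should lose the effect, and the inhibitor may raise perforin and killing. Untreated and reagent-only wells would show any shared cost of transfection.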